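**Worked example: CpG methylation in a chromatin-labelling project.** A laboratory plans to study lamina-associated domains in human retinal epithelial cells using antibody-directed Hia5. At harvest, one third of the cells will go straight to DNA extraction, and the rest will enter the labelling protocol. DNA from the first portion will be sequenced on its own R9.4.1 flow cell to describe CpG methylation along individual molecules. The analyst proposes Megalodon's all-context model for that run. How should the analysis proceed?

It should proceed as proposed. The choice of CpG caller needs special care when the sequenced molecules carry enzymatically added 6mA. That modification shifts the pore current, and on amplified DNA treated with Hia5 in vitro it reduces this model's single-read CpG calls to little better than chance. For Hia5-labelled R9.4.1 reads, one therefore uses nanopolish or nanoHiMe.

Here, however, the DNA comes from cells taken before labelling. It never meets Hia5, and it has a flow cell to itself. There is no added 6mA to disturb the signal, and on such DNA the all-context model calls CpGs very well. The ordinary procedure applies.

1. Extract high-molecular-weight DNA and prepare the library without PCR, since amplification would erase the methylation pattern.

2. Sequence the library and retain the raw signal files. Modification calling depends on the current measurements, which the base sequence alone does not preserve.

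3. Run Megalodon with the configuration res_dna_r941_min_modbases-all-context_v001.cfg and the human reference genome, requesting per-read modified-base output as well as alignments.

4. Keep confidently mapped reads and extract the 5-methylcytosine calls at reference CpG positions. Apply the laboratory's usual probability thresholds, leaving ambiguous positions uncalled.

5. For the single-molecule description, list the methylated and unmethylated calls in order along each read. For a site-level summary, divide the number of methylated calls by the total number of confident calls at that site, and omit sites with poor coverage.

6. Carry out routine quality control. Coverage should be reasonably even, and CpG islands at active promoters should be mostly unmethylated.

No second caller or enzyme-treated standard is needed for this run. The labelled portion, if it is later sequenced for CpGs, is a separate dataset and should go to nanopolish or nanoHiMe. For the DNA extracted directly at harvest, the analyst should use Megalodon and interpret its single-molecule calls in the normal way.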